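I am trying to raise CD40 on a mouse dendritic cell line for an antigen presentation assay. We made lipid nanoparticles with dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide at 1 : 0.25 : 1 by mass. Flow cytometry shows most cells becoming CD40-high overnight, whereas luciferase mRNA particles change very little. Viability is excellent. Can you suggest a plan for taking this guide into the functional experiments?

A shift like yours can arise in two ways. The guide may recruit activators to Cd40, or surplus MS2-p65-HSF1 (MPH) may stimulate the promoter regardless of targeting. Luciferase particles contain no MPH and cannot distinguish these explanations. Neither can good viability.

Settle this before the functional work. A sensible starting mass ratio is 0.8 : 0.00625 : 1 for dCas9-VP64, MPH and guide. Relative to guide, you are using forty times that much MPH, and giving fewer particles would preserve the imbalance.

Package the RNAs individually. Give every 100,000 cells 80 ng of dCas9-VP64 mRNA and 100 ng of either your guide or a scrambled guide with MS2 loops. In both arms, test MPH at 100, 25, 6, 2, 0.6, 0.1 and 0 ng. Subtract the scrambled CD40-high percentage from the targeting percentage at each level. Keep the smallest amount that gives nearly the widest gap and leaves scrambled cells close to untreated.

Then co-encapsulate at that ratio, vary the total dose and check scrambled again. The starting ratio has limited support, from human T cell lines, so let your own curve decide.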